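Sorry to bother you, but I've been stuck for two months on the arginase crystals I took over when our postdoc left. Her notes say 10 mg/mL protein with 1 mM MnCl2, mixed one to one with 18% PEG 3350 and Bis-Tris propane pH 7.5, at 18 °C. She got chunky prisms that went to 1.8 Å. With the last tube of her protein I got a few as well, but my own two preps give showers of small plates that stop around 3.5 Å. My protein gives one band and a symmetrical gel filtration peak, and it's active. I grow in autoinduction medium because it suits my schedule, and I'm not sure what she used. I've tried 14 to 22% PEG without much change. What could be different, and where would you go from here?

Since her protein crystallized in your hands, I'd suspect your preps, most likely their metal content. Autoinduction recipes often include trace metals, and partly loaded or mixed sites can hide behind good gel filtration and activity, especially if the assay contains manganese.

Warm an aliquot with 5 to 10 mM MnCl2 at pH 7.5 for ten minutes at 50 °C, spin, and repeat gel filtration with fresh 1 mM MnCl2. Set it beside untreated protein at 5 and 10 mg/mL, with and without serially diluted seeds from any surviving prisms. Seeding at 12 to 16% PEG may suffice alone.

If that fails, grow in LB with IPTG and 0.5 mM MnCl2. Check intact mass for an uncleaved tag, clipping or modification, and ask her about her medium and any heat step.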